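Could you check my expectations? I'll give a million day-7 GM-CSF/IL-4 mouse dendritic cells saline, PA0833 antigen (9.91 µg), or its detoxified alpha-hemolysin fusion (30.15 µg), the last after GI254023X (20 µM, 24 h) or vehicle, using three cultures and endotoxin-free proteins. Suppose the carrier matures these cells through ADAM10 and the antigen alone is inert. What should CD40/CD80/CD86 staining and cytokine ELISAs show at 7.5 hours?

Let's line up the arms and see what else differs between them. The fusion arm gets three times as much protein, but hemolysin adds about 33 kDa. The doses are equimolar for an antigen construct of roughly 16 kDa and a fusion of roughly 49 kDa, so this looks like molar matching. With inert antigen and no endotoxin, a modest mismatch would not create a response.

Next we compare inhibitor with vehicle. Solvent and the extra culture day cancel, provided all arms share the schedule. Cell death would not cancel, but the carrier is detoxified, exposure is brief, and GI254023X is generally tolerated at this dose. We would need substantial death to explain a large cytokine drop, and gating on live CD11c-positive cells protects the staining comparison.

The drug's effect on shedding also does not cancel. At 20 µM it can partly inhibit ADAM17, which releases soluble TNF-α, so that ELISA could overstate the loss of activation. This affects the size of one readout without reversing it, and would not directly block conventionally secreted IL-6 or IL-12p40.

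Under your assumptions, we should see antigen alone resembling saline, fusion plus vehicle raising CD40, CD80, CD86 and inflammatory cytokines, and inhibitor pretreatment pulling these back towards baseline, though not necessarily completely. At 7.5 hours, TNF-α and IL-6 should be readily measurable, while surface changes will still be developing, with CD86 and CD40 probably clearer than CD80. We should judge ADAM10 dependence mainly from the markers and IL-6.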